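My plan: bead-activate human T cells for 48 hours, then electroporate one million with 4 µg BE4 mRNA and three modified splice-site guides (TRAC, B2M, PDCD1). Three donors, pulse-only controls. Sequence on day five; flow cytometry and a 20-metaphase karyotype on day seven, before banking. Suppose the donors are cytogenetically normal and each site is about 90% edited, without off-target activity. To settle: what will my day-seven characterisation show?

The obvious expectation is mostly triple-knockout cells with normal chromosomes. Disrupting the splice sites should remove surface TCR/CD3 and B2M/HLA class I from roughly 80–90% of cells each. PD-1 should fall similarly, which is clearest after restimulation because control expression may have waned by day seven.

Translocations could undo this, since three loci on chromosomes 14, 15 and 2 are being edited at once. Joining them requires concurrent double-strand breaks, however. BE4 nicks only one strand, and its uracil glycosylase inhibitors suppress the excision that could break the other. Occasional breaks occur, but two in one cell followed by misjoining should be rare, probably well under 1% of cells. A frequency of about 3–4% would be needed for even odds of seeing one in 20 metaphases. That count cannot exclude very rare events, but they are unlikely to appear in it.

The obvious reading holds. I expect all three donors to show normal karyotypes, like their pulse-only controls, with roughly 70% or more of cells lacking all three proteins, and banking can proceed.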